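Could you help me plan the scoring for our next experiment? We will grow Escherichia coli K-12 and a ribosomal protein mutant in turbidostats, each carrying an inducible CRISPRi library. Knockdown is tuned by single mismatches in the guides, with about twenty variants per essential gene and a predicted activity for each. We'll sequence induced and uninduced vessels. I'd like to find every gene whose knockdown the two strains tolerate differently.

I would score each gene twice. In graded M. tuberculosis screens, the customary area between curves can miss highly sensitive genes that grow more sensitive in the mutant, as some have no dose response. The benefit may or may not carry over to your E. coli mismatch library, so here is how I'd proceed.

1. Compare vessels at equal generations, and rescale predicted activity s to run from 0 to 1.
2. For every gene and strain, including flat, deeply depleted ones, fit log2 fold change with the Bayesian model f(s) = B/(1 + exp(−H(s − M))). B sets the plateau, H the steepness and M the midpoint. Permit negative M, or the curve cannot begin near its plateau.
3. Compute area and f_mutant(0) − f_parent(0), accepting either if its 95% posterior interval excludes zero. Demanding both would throw away the genes you added.
4. Intercept-only calls could reflect unstable fits. Look for a raw strain gap, across several weak guides, exceeding that of similarly depleted guides against uncalled genes.

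Take the combined candidates forward, with the calling score beside each.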